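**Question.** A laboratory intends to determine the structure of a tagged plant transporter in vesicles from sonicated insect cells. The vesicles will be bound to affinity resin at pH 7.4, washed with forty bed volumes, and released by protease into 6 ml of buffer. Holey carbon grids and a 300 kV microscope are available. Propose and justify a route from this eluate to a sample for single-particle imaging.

**Model answer.** So far, purification rests on a single property, attachment to the resin. Material that clings and later escapes, or is added for release, remains with the target. When the whole mixture is imaged, many individually invisible objects probably obscure the larger ones of interest.

Here, insect proteins, small fragments and protease could lower the transporter's contrast, and centrifugal concentration would enrich whichever exceed the filter's cutoff. The laboratory might wrongly judge the transporter too small or flexible to align. This is only a suspicion for this system, since the supporting experience concerns one ion channel and the contaminants are unidentified.

Even well-washed vesicles can benefit greatly from size exclusion, which need not resolve the vesicles themselves to leave smaller material behind. I would concentrate to 0.5 ml, reserve a little, and clear the rest at 10,000g for 2 minutes. I would run it cold on a Superose 6 Increase 10/300, pool the void at about 8.5–9 ml, concentrate to around 30 µl and freeze immediately.

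To settle the suspicion, I would also freeze the reserved eluate at matched vesicle concentration. If the column helps, its grids should show better contrast, distribution and two-dimensional classes at similar ice thickness.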